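A fly embryo's thoracic half-segment has five neural stem cells bearing the marker Eagle, although the classical list gives four. The extra one is easily mistaken for its neighbour until a second marker, Msh, separates them.

In mice, antibody against Ly6G is used to remove neutrophils. In allergic lungs, eosinophils also carry Ly6G and can disappear, probably through direct depletion, so neutrophils get credit for their effects. Both markers include unexpected cells in a different setting.

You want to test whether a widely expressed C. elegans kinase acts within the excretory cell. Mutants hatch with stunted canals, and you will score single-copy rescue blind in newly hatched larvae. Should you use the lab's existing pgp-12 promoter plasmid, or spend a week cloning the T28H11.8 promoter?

Either way, one selector defines the treated cells, and any unrecognised recipients will have their effects misassigned.

| Selector | Intended | Also included |
|---|---|---|
| Eagle | Four stem cells | A fifth |
| Ly6G | Neutrophils | Eosinophils |
| pgp-12 | Excretory cell | Other embryonic tissues |

Because outgrowth begins in embryos, pgp-12 rescue could overstate autonomy and cannot establish it. The same holds for glt-3.

Clone the 785 bp upstream of the T28H11.8 start codon, whose activity has been detected only in the excretory cell. Verify its reporter in whole embryos throughout outgrowth. Expression appears at the threefold stage, so treat successful rescue as support for autonomy and failed rescue as inconclusive.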